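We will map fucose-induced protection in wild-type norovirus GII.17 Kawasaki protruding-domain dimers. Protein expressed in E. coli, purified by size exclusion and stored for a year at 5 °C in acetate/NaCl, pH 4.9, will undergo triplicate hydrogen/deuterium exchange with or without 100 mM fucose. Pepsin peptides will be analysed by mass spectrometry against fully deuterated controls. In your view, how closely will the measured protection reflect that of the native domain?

Let's follow the protein through its handling. E. coli expression is suitable because this domain needs no glycosylation, and size exclusion selects dimers. The step that deserves thought is the year in the fridge. Asparagines can deamidate to aspartate or isoaspartate without disturbing dimerisation, and a change near the sugar site could weaken binding and alter flexibility.

For that to reshape our map, we'd need a substantial fraction, roughly tens of percent, modified at a relevant site. The usual succinimide route depends on deprotonating a backbone amide, so it is strongly suppressed at pH 4.9, and 5 °C slows it further. Some GII.4 protruding domains have an unusually labile asparagine near the binding site, but that depends on local sequence and conformation, and we can't assume it for GII.17. Mild acid can favour aspartate isomerisation or clipping, but these are also slow in a cold, folded protein. Acetate and salt are otherwise benign. Substantial damage is unlikely, and our undeuterated peptide map can reveal deamidation through 0.984 Da shifts and altered retention.

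Next we have the fucose. At 100 mM it is about 1.6% by weight, enough to populate weak millimolar sites but with little effect on water activity. Its hydroxyls add about 0.4 M exchangeable hydrogen against roughly 110 M in the solvent, diluting the label by less than half a percent. With matched pD, any nonspecific effect should be small and diffuse, unlike local protection at a binding site.

Finally, quenching and pepsin digestion lose some deuterium, but they do so similarly in both conditions, and our fully deuterated controls correct for that loss.

We should therefore expect the measured protection to reflect the native wild-type dimer closely, at peptide resolution and under our labelling conditions. It will probably be modest and centred on the fucose-binding loops, and these storage conditions give us no good reason to distrust it.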